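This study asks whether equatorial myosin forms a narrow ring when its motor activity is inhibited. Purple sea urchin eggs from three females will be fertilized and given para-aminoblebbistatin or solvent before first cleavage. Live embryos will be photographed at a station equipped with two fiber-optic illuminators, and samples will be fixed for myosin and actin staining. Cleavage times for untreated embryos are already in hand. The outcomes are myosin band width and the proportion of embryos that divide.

The primary analysis will include only embryos kept dark until sampling. Despite the inhibitor's reputed photostability, intense white light can end the arrest within 5–7 minutes while the drug is still in the dish. Photographing a culture brightly and then fixing it could lead us to report reactivated rings as rings formed without motor activity.

1. We will vortex the stock rapidly into calcium-free seawater to give 100 µM, since 50 µM permits substantial furrowing.
2. Treatment will begin about 60 minutes before expected cleavage, in foil-wrapped dishes at 12°C. Separate solvent controls will provide the timing.
3. Each live check will use 200–300 µL, viewed briefly in dim transmitted light and then discarded.
4. After controls divide, at about 150 minutes after fertilization, we will take dim baseline photographs and fix an unexposed portion under low light.
5. Another small portion, still in drug, will receive 5–7 minutes from four light guides at maximum output. A matched portion will remain covered, with both temperatures monitored and kept equal. Both will then be photographed and fixed.
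6. For each female and lighting condition, we will divide the number furrowing and the number fully cleaved by the total scored, reporting the two fractions separately. Elongation, flattening, slight constriction and two nuclei will count as compatible with arrest.
7. Band width will be measured on coded images. We expect broad bands of myosin clusters during arrest and concentrated actin and myosin after release. Accidentally illuminated samples will be reported separately.

Support for light release is qualitative and limited to this species, and drug inactivation is an inference. We will therefore assume no particular completion rate, and will first try a range of exposures to set viewing and release times for our station.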